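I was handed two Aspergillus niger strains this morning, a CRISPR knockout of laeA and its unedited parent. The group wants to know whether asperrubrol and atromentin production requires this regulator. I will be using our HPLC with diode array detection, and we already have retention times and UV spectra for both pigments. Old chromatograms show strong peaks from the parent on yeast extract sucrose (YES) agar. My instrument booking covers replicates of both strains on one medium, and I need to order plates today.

Those strong peaks tempt me, but I need a medium where the parent makes the pigments and still needs LaeA to do so. YES fails the second test. Strains lacking LaeA keep making asperrubrol, atromentin and JBIR86 on it, so I could wrongly call both my pigments independent. That happens in the fungus, whichever detector I use.

I will order Czapek yeast autolysate (CYA) agar, where the requirement shows. After seven days at 25 °C in darkness, I will extract three plugs per plate with ethyl acetate, dichloromethane and methanol, dry the extracts and redissolve them in methanol.

I must find each pigment in the parent first, because two blank traces test nothing. Then I can compare areas and look for new peaks in the knockout. Any loss needs confirming in a complemented strain. I should also measure pH, since losing LaeA impairs acidification.

This behavior is known from only one lineage, so I will run both media together at my next booking. Until then, every conclusion gets the words "on CYA".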